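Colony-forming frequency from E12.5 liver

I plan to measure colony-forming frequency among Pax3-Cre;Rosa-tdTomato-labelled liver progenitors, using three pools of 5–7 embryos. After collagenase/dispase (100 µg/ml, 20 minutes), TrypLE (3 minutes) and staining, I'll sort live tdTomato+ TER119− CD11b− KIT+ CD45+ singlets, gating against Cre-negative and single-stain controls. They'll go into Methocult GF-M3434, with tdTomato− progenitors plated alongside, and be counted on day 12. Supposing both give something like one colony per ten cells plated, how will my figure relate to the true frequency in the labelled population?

Following the cells from the liver, the first place to lose them is digestion and staining. Proteases can trim surface markers, but yours is a short, mild treatment, and losing cells changes a frequency only if colony formers are lost preferentially. The gate is more selective, since some fetal stem and progenitor cells express CD11b. That defines the population you are measuring, so your figure applies to the KIT+ CD45+ TER119− CD11b− subset.

At the sorter, unlabelled progenitors could slip into the positive tube, particularly if labelled cells are rare. Could they account for your colonies? They yield about one colony per ten cells themselves, so 5% contamination would supply only about five colonies per thousand cells plated, against the hundred you see. To explain the whole result, nearly the entire fraction would have to be misidentified, which is implausible with a bright reporter, singlet gating and your controls. With both fractions at similar frequencies, modest mixing hardly moves the estimate at all. A look at the dishes under fluorescence will confirm it, as colonies from labelled cells should be red throughout.

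After sorting, some counted events never arrive as viable cells, and some stay behind in the tube or viscous medium. Calculate the denominator from the volume actually plated. In the dish, M3434 supports myeloid, BFU-E and mixed colonies at day 12, whereas short-lived erythroid clusters will have gone and lymphoid potential won't register. These losses push the figure down, but should affect your two fractions similarly.

Your one in ten should therefore be a fair, probably somewhat conservative, estimate of myeloid and erythroid colony-forming frequency in the gated labelled population. Contamination won't materially inflate it, and you can reasonably conclude that these Pax3-Cre-labelled progenitors form colonies about as often as their unlabelled neighbours.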